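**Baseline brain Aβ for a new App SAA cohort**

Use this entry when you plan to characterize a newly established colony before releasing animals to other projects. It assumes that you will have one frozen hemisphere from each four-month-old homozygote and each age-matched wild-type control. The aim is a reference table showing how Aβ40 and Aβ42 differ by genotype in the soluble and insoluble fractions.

1. **Order the MSD V-PLEX 4G8 kit.** It has better sensitivity in this knock-in tissue than the 6E10 kit, by an undetermined amount. Avoiding 4G8 because its epitope contains the Arctic mutation leaves you with the less sensitive assay.
2. **Homogenize in TBS with protease inhibitors and centrifuge (100,000 g, one hour, 4°C).** The supernatant holds soluble Aβ.
3. **Rehomogenize the pellet in 5 M guanidine, 50 mM Tris, pH 8.0.** Allow three hours at room temperature to dissolve aggregates, then clear (20,800 g, 20 minutes, 4°C).
4. **Assay TBS samples undiluted and guanidine samples at 1:20 in Diluent 35.** Concentrated guanidine disrupts antibody binding.
5. **Compare recovery before comparing genotypes.** Add equal amounts of synthetic Arctic or mouse Aβ40 and Aβ42 to pooled extract, since the two forms might be detected unequally. Recovery is (spiked reading − unspiked reading) ÷ concentration added. If it differs, the first remedy to try is calibrating each genotype with its own peptides.
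6. **Enter Aβ42/Aβ40 next to the concentrations.** A detection factor shared by both peptides cancels, so include the ratio for every animal.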